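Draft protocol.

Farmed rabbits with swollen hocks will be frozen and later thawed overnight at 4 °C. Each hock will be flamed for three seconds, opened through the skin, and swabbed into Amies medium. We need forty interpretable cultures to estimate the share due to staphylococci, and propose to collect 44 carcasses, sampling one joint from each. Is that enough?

Comments. The number assumes that a flash of heat clears a furry surface. Such coverings probably protect some bacteria, which then follow the blade inward. In thawed piglets, flame alone leaves most cultures mixed. Rabbits may behave similarly, leaving you short of readable plates and overcounting skin staphylococci. Adding alcohol appears to help in piglets, but needs checking here.

1. Clean the site, apply 70% alcohol, and let the fur dry fully.
2. Remove the bottle and wipes, then flame for 2–4 seconds.
3. Sample a normal-looking opposite hock first as a control, using a fresh blade for each joint.
4. Allow provisionally for three mixed cultures in ten, which means about sixty carcasses.
5. Count mixed cultures in the first batch, separately for affected and control joints, and revise that number.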